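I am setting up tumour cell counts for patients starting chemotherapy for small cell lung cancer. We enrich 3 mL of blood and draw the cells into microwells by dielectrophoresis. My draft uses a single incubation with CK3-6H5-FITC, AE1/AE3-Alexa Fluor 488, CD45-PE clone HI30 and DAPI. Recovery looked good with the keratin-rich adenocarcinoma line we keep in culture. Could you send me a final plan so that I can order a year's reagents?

Please hold that order. Small cell tumours can express very little cytokeratin, and your cocktail may find only about one such cell in ten. Its isoform coverage is broad, but it delivers too little fluorescence when the target is scarce. Your adenocarcinoma line cannot expose that weakness.

The main change is to stain in two layers, letting several labelled secondaries gather on every primary.

1. Buy unconjugated CK3-6H5, AE1 and AE3, an Alexa Fluor 488 secondary specific for mouse IgG1, and CD45-PE clone 5B1, which is IgG2a. Keeping HI30, an IgG1, or using a general anti-mouse secondary would put leukocytes in your tumour channel.
2. Trap, fix and permeabilise the cells. Do all staining at room temperature in PBS containing Fc receptor block, 1% BSA and 0.05% Tween 20.
3. Give the primaries 30 minutes, beginning at 5 µg/mL, and wash three times.
4. Give the secondary (10 µg/mL), CD45-PE (about 1:11) and DAPI (0.5 µg/mL) 20 minutes together, and wash three times.
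5. Image the wells and count cells that have a nucleus and cytokeratin but no CD45.
6. Tune concentrations, exposure and cut-offs on the faintest small cell line you can obtain, against unspiked donor cells and a control omitting the cytokeratin primaries.
7. For every line, prepare replicate spikes of roughly 10, 100 and 1,000 cells. Confirm a linear response and report percentage recovery as 100 × detected / spiked.
8. Investigate low recovery by counting trapped cells before staining and comparing the old and new stains on matched aliquots.

Plan on finding perhaps half to two-thirds of weak expressers. Enrichment loses some, dielectrophoresis holds small cells less strongly, and cytokeratin-negative cells stay invisible. Support is limited to a few cultured lines and applies to the recipe as a whole, so establish your own performance before interpreting patient counts.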